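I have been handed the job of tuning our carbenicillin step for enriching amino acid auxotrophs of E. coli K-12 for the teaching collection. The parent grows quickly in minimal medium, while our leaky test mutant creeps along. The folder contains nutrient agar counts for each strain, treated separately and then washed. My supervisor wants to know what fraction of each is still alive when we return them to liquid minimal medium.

These counts tell me what forms colonies on rich agar, but our cells go back into minimal liquid. Wall-damaged parents might recover there and still fail on a plate. With ampicillin, fast growers can be undercounted by dozens of times while slow growers count about right, so our enrichment could look far better than it is. I can't assume that magnitude for carbenicillin, so I need to measure it.

I'll wash both strains, restore their volumes in drug-free treatment medium, and set up eight tenfold series apiece in that medium, ending beyond the last viable cell. The wells will stay humidified at the growth temperature until positives stop appearing. The mutant sets my schedule, since it needs its lag plus around 28 doublings.

I'll convert the well patterns to most probable numbers and divide by matching pretreatment estimates. Eight wells give a standard error near 0.2 log₁₀, and I'll repeat with independent cultures.

Each suspension also goes onto nutrient agar. If the counts agree before treatment but diverge afterward for either strain, I'll report the liquid figures.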